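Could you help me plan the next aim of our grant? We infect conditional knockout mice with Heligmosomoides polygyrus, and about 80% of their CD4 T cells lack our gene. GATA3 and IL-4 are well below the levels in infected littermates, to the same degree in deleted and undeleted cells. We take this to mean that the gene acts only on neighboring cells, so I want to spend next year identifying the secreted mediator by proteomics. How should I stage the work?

Make the proteomics conditional on a mixed chimera experiment, because your data also fit a gene that acts inside the cell. If deleted cells cannot become Th2, they make little IL-4, and the remaining fifth may never get enough to differentiate. You could spend a year rediscovering IL-4.

1. Give irradiated CD45.1 recipients half CD45.2 mutant and half CD45.1/CD45.2 control marrow. This should triple the gene-sufficient fraction to 60%. Prepare control-only chimeras too.
2. Infect after at least eight weeks.
3. Gate live single CD4+ T cells by donor, leaving out host cells, and identify deleted cells by protein staining if possible.
4. Confirm that control donor cells respond comparably in both kinds of chimera. Everything depends on this, so reduce the mutant contribution if they do not.
5. Test the donors' GATA3+ IL-4+ frequencies as pairs within mice.

If mutant cells stay impaired beside responding controls, build the aim around an intracellular mechanism. If they recover, a mediator search is reasonable. Do not substitute polarization in culture, since added IL-4 may bypass the requirement.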